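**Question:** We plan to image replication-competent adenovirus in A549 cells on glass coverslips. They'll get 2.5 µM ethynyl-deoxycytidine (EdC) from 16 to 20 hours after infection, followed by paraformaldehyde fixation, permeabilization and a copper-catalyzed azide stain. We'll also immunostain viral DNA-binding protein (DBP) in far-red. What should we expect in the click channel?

**Best answer:** People often bring up copper toxicity, but your cells will be fixed before they meet any copper.

A more relevant point is that you're relying on living cells to convert a tagged precursor into something a polymerase can use. Where a host can't do that, active synthesis looks like inactivity. This is probably why EdC gives near-background signal in HEK293 and HER911 cells even while adenovirus replicates, and those lines need vinyl-deoxyuridine with an intercalating acridine orange–tetrazine.

That failure requires a host that leaves EdC out of viral DNA, however. Yours is A549, which incorporates it well at the concentration you've chosen.

Expect nuclear patches of click signal that correspond to the DBP-positive replication compartments. Uninfected cells in S phase may also stain, but will lack DBP. Keep the 2.5 µM EdC and the azide detection, and run the experiment as written, with your usual no-EdC coverslip for background.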